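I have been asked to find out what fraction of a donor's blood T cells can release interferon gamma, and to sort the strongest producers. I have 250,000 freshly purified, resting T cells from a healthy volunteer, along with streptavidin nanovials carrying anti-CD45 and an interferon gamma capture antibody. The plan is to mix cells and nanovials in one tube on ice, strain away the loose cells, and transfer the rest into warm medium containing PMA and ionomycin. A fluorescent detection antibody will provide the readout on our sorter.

Most people would simply load the cells cold, rinse, warm and stain. Before I do that, I should ask whether anything could reach the capture antibody while the cells are crowded together.

That happens with plasma cells, which arrive already secreting. Even on ice, they release enough IgG into the shared liquid to mark their neighbors' nanovials, and it will not rinse off. For them, I would add soluble anti-IgG at about 25 µg/mL before mixing and remove it before warming.

My T cells are resting, however, and they first meet the stimulus after straining. There is essentially no interferon gamma to intercept during loading, so the ordinary protocol is right and I will use no blocker.

1. I will remove dead cells and debris, wash and chill the cells, and suspend them in 50 µL.
2. I will add them to about 350,000 concentrated nanovials and pipette through the pellet for 30 seconds on ice.
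3. After adding 1 mL of cold, biotin-free medium, I will leave the tube undisturbed on ice for an hour.
4. I will collect the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer.
5. I will invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
6. I will resuspend in warm stimulation medium and rotate at 10 rpm at 37 °C, keeping one portion unstimulated.
7. Finally, I will stain on ice and sort.

These cells need time to start making cytokine, so the half hour that suits plasma cells would be too short. I will sample over several hours and choose a time before the brightest signals level off. The unstimulated portion will set my gate, and I will compare empty nanovials with unused ones as a routine background check.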